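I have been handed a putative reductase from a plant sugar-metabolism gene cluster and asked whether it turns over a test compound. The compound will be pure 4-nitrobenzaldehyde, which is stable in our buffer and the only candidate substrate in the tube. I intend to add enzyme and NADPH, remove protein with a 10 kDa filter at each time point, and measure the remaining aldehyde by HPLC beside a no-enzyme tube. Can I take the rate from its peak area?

I would distrust a shrinking peak if I were feeding this enzyme an epimerase-generated mixture. There, consumption of one epimer can be accompanied by loss of the others, even after filtration, and substrates have to be assigned from products.

But I have one pure, stable compound with no epimers to turn into, so that problem cannot arise. Loss beyond what happens in the no-enzyme tube measures turnover. I will convert peak areas to concentrations with a standard curve, subtract the control loss, and report the rate from the early, linear part of the time course.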